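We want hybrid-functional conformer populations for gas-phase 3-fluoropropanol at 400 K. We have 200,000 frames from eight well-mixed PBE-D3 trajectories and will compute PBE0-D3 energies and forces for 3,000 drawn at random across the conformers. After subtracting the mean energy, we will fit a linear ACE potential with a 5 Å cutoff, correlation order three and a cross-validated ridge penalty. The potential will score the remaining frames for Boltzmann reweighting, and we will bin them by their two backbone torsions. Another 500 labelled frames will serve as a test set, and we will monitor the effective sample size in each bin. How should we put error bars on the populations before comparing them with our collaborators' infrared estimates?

At 400 K, kT is about 34 meV, so a 3 meV bias between conformers changes their ratio by roughly 9%. That is the scale against which we should judge the fit. For a twelve-atom molecule, 3,000 frames supply 108,000 force components as well as the energies, making errors of a few meV plausible. The 500 test frames will show whether we achieve that, and much of the random error should average out within bins.

The cutoff could seem short, since fluorine and the hydroxyl hydrogen may be more than 5 Å apart in extended conformers. However, the central carbon sees every atom, and the close contacts that distinguish folded forms are well within range. We doubt that the remaining error will dominate. Subtracting one mean energy is harmless because it cancels on normalisation.

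Poor overlap would be more serious. PBE0 shortens bonds by around 0.01–0.02 Å relative to PBE, against thermal widths of about 0.03 Å. Accumulated over eleven bonds, that suggests a spread in energy differences near kT, leaving perhaps a third of the nominal sample size. This is rough, but far from collapse, and our monitoring will expose weak bins.

That effective sample size ignores time correlation, however. Even if tens of thousands of weighted frames survive, precision depends on how often the torsions change. With 2,000 independent visits, a 20% population would carry a standard error near one percentage point. Our eight well-mixed trajectories let us capture this directly.

We will proceed as planned and obtain 95% intervals from a few hundred bootstrap replicates, each resampling whole trajectories, refitting the linear model on resampled training frames and recomputing the normalised populations. With only eight trajectories, we will use about 2.4 bootstrap standard deviations on either side. These intervals describe classical PBE0-D3 populations, so functional error, nuclear quantum effects and uncertain infrared intensities could still separate them from our collaborators' estimates.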